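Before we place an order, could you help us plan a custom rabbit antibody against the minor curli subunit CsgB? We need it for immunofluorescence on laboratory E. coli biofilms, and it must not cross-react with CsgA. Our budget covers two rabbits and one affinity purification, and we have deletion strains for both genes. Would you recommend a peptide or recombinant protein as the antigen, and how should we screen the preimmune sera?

I'd use peptides, because they let you avoid regions resembling CsgA without paying for a depletion step. Recombinant CsgB offers more native epitopes, but is the better choice only if you can adsorb the serum against CsgA yourselves.

Align the mature proteins and choose two divergent, hydrophilic stretches of 12 to 18 residues that look exposed in a structural model, since buried epitopes are the main risk. Couple each to KLH through a terminal cysteine and give both rabbits the mixture, with three boosts over 10 to 12 weeks.

Ask for preimmune sera from five to ten candidates, as rabbits often already have E. coli antibodies. Test at 1:100 and 1:500 on wild-type and both deletion biofilms using your intended fixation, and on blots of formic acid treated samples. Pick the two cleanest animals, and request an adjuvant without mycobacteria to limit antibacterial background.

Compare test bleeds by immunofluorescence, then spend your purification on the better serum, using both peptides on the column. Adsorb any remaining background with fixed csgB deletion cells.

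You want staining in the wild type and none in the csgB mutant. However, that mutant doesn't assemble CsgA fibres, so it cannot exclude cross-reactivity by itself. Also test fibrils of purified CsgA, and use the csgA mutant to check for CsgB staining without CsgA.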